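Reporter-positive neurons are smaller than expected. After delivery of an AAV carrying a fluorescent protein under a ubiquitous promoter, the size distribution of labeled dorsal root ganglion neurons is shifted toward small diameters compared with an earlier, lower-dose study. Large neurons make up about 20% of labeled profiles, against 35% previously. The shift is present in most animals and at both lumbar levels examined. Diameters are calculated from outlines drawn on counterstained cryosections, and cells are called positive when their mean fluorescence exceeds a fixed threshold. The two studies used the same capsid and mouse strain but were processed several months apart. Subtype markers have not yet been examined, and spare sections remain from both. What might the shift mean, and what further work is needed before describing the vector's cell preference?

The shift could reflect real recruitment of small neurons at the higher dose, but I would first exclude a batch effect. Small neurons outnumber large ones, so broader transduction can lower the large-cell share without any loss of large-cell labeling. A fixed threshold can do the same if brightness changed between batches. Alternatively, high expression may have injured or killed large neurons. Very bright neurons may also lose Nissl staining, so if that is your counterstain, some large ones may never have been outlined.

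First, overlay the outlines on the reporter channel. Add any missed neurons with a clear nucleus to both labeled and total counts, and compare results with and without them, since the effect may be small. Use the existing images to plot the percentage labeled within each size bin, per animal, alongside the sizes of all neurons. Stable large-cell labeling with more small cells labeled suggests recruitment. If unlabeled neurons are also smaller, suspect shrinkage, calibration or outlining. Selective depletion of large neurons raises concern about toxicity.

Then stain and image spare sections from both studies together, measuring only nucleated profiles, blind. Set thresholds against negative tissue and check that the result survives reasonable changes, bearing in mind that older sections may have faded. Include NF200, CGRP and IB4 for subtypes, ATF3 and Iba1 for injury, and H&E for satellite cell nodules replacing neurons, with neuron counts if loss looks likely.

If the difference persists, compare both doses side by side using one vector lot and survival time. Until then, report the size distribution at each dose, since claiming preference requires labeling rates within each subtype.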